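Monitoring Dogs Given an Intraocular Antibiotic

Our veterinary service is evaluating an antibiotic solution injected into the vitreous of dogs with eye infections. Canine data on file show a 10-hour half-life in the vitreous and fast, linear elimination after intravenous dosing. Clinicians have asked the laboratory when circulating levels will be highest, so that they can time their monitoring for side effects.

1. Prepare two forecasts, because disappearance from the vitreous does not establish arrival in blood. In the first, plasma receives k1 times the vitreal amount, with k1 = 0.069 per hour. In the second, that flow fills a transit compartment, which drains into plasma with rate constant k2.

2. Begin with k2 equal to k1, then shift it threefold either way, as its value is unknown. Peaks then fall around 8–24 hours, when monitoring based on the first forecast might already have ended.

3. Draw blood at 30 minutes, 1, 2 and 4 hours, then about every 4 hours through 30, and at 45 and 60. Early draws matter because some drugs show little delay. If the first is highest, you may have missed the peak.

4. Estimate k2 from these draws with vitreal and intravenous rates held fixed, so that the fit isolates the delay.

5. Overlay both forecasts on the measurements before advising clinicians. Reports of slow transit conflict, and there is no established way to borrow k2 from another species.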